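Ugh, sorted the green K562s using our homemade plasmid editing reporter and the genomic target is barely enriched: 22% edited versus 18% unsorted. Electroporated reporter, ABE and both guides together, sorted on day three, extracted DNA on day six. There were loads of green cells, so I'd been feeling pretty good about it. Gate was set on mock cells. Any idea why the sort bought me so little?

Most likely, many cells were green without editing. A mock gate misses reporter leak, so you may have sorted mainly for plasmid uptake.

1. Test leak by electroporating reporter and guides without ABE. If they're green, gate above that control and use five- to tenfold less reporter. Reprep from a single colony if background persists. If your off switch is a one-base splice donor change (GT to AT), consensus flanks can keep it splicing. Test AC instead, which ABE edits to a usable GC.
2. If that control is dark, the multicopy reporter may be too easy to edit. Reduce it, add a red marker, and sort the top 10 to 20% by green/red ratio at 24 to 48 hours.
3. The genomic guide may be limiting. Sequence negative, dim and bright fractions. If editing plateaus near 20% with a clean reporter, try another guide or ABE8e.

The fallback is a single-copy integrated reporter, which better mimics a genomic target.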